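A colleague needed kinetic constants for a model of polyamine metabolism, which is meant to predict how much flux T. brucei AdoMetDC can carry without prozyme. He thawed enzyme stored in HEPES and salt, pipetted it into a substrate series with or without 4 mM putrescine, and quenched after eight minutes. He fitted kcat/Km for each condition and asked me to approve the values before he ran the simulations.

The enzyme had only eight minutes of contact with putrescine. Activation appears slow even at this concentration, so the model risks assigning too little flux to the prozyme-free enzyme. I recommended repeating both series after two hours at 37°C in capped tubes, one with 4 mM putrescine and one without. He should add warm substrate last, hold putrescine constant, and refit kcat/Km. This treatment is reported to give full stimulation without altering basal activity. The evidence is limited, so he should confirm that a third hour changes neither rate.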